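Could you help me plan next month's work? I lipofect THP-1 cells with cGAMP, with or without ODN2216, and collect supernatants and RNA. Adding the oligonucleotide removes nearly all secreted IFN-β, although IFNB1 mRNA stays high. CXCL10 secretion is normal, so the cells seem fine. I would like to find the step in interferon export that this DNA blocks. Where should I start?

Such data can arise when G-rich DNA shuts down global translation and CXCL10 escapes, so your cells may be badly stressed. Check viability and profile polysomes before studying export, including a control oligonucleotide with thymines replacing the terminal guanines.

Eight hours after transfection, add 100 µg/ml cycloheximide and separate cytosolic lysate on 10–50% sucrose. Polysome loss at 254 nm indicates shutdown. Spike four fractions equally with foreign RNA, extract, and run RT-qPCR. Divide each fraction's 2^(Ct_spike − Ct_target) by that transcript's total. IFNB1 moving lighter while CXCL10 moves heavier indicates selective escape.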